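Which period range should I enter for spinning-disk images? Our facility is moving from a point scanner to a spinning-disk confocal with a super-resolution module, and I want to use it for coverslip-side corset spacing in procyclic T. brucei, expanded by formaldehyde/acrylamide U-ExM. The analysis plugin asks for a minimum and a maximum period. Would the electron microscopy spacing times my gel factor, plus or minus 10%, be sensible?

No, that range can miss the peak. Your corset spacing is roughly a quarter above that prediction, even though cell length and axoneme diameter match the gel, and changing microscopes does not alter the specimen. Average-project about ten patches parallel to the image plane and view their full Fourier spectra. Take the strongest periodic band, checking that its inverse transform carries most of the stripes and the remainder does not. The period is one over its frequency. Set the plugin's limits around that period, and quote expanded spacing with your gel factor.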